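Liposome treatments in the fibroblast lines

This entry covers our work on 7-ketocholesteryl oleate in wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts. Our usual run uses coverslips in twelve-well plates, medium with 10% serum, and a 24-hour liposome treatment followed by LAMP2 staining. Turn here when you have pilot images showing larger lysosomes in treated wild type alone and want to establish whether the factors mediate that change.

Double knockouts can take up less from serum-rich medium, with dimmer dextran labeling and no detectable cholesterol increase after liposomes. Experience elsewhere is mixed, so verify this in our stocks.

1. Quantify delivery first, because unloaded cells look protected. Test several concentrations at 1, 4 and 24 hours, going higher for knockouts. Early samples limit the influence of degradation.
2. Wash and measure cargo by mass spectrometry. Normalize to milligrams of protein and subtract matched vehicle, since baselines may differ.
3. Image labeled cargo to confirm lysosomal arrival, and pulse with pH-insensitive fluorescent dextran to assess pinocytosis.
4. Select each line's concentrations to give equal loads, so that both face the same stimulus. Check vehicle toxicity, and keep equal-dose wells to capture the total effect.
5. Reassay load on staining day, since delivery varies. Fit size = genotype + load + genotype × load inside the overlap. Separate curves support action beyond uptake. Record "unresolved" if overlap is absent.
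6. Look for nuclear entry of the factors and target induction in wild type, because rescue could work just by restoring uptake.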